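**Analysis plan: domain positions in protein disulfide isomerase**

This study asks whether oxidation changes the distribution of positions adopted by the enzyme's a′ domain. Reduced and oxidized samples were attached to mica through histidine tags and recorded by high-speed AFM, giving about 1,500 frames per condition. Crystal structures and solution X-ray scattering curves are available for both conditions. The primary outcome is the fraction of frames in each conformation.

States will be assigned before orientation is fitted. Movement between scan lines distorts outlines, so static template matching could inflate the apparent conformational diversity.

We will cluster molecular dynamics snapshots spanning the transition and render at least a million clean and distorted image pairs with randomized tips and poses. Every distorted line will receive its own Gaussian offset from the initial pose. Standard deviations will start at 0.9 nm laterally, 2.5° in tilt, and 5° in-plane (caps of 1.2 nm, 5°, and 10°), with 0–0.3 nm white noise. Jitter will be widened to cover the more ragged condition.

A vision transformer will learn classification and denoising from min–max-scaled images, minimizing cross-entropy plus 100 × mean squared reconstruction error. Background-zeroed, centered crops will be classified, and only the assigned state's central structure will be fitted to each denoised crop.

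States confused on distorted images from withheld trajectories will be pooled. Because the approach has little experimental validation, populations will be checked against the scattering curves.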